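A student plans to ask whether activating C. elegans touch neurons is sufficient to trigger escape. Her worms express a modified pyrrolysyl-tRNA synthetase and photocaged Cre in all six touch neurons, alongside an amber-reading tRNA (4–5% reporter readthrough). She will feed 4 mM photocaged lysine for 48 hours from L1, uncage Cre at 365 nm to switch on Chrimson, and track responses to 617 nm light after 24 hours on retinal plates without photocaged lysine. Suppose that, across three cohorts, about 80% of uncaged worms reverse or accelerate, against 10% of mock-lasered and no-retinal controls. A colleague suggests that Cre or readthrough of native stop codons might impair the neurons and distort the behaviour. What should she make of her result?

The colleague's concern can be sized from the suppression efficiency. Roughly a sixth of worm genes end in UAG, and reporter readthrough is 4–5%. Even if native stops were suppressed equally well, about 95% of each affected protein would terminate normally, and under roughly 1% of all new protein would carry an extension. Readthrough should also decline during the 24 hours without photocaged lysine. Cre could cause occasional off-target DNA damage, but is inactive until uncaged and then acts in cells that no longer divide.

The direction of any damage matters too. Impaired touch neurons would be expected to weaken escape, whereas the result to be explained is a gain of 70 percentage points. Mock-lasered worms share the suppression machinery and amino acid, while uncaged worms without retinal also share the ultraviolet exposure, active Cre and Chrimson protein. Both respond at only 10%, a plausible spontaneous rate. Damage would have to raise that eightfold, and only when uncaging and retinal are combined, which is very unlikely.

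A second question is whether low suppression supplies enough Cre in time. Recombination needs four Cre molecules per event and is lasting, so a few percent of normal expression accumulated over 48 hours can suffice. Chrimson production then no longer depends on suppression. Recombination, expression and retinal loading each take roughly hours, against the day allowed. Any shortfall would create non-responders, and might explain some of the remaining 20%.

She should conclude that optogenetic activation of the targeted touch neurons is sufficient to trigger escape, in about 80% of worms against a 10% background. Both reversal and acceleration fit, since anterior and posterior touch neurons drive opposite directions of movement. A gentle-touch comparison with wild type would matter for a claim that response strength is entirely normal, but the sufficiency conclusion stands without it.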